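An agar plate can stay bare at a dose of the oxidant diamide that only delays the same bacteria in broth. A liquid culture probably clears the chemical by joint effort, which isolated cells cannot do.

A gene delivery vector can likewise barely enter cells that carry only the poorer of its two receptors. Its nominal strength, measured on ordinary cells, mostly reflects the better one. In both cases, the forecast describes the calibration conditions more than the new ones.

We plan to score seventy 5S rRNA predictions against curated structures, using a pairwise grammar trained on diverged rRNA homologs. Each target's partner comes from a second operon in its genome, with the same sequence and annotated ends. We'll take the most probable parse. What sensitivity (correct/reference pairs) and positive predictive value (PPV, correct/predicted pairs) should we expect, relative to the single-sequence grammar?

Again a predictor is leaving the class that shaped it, and taking that class's expectations along. The cases share this reasoning, though no mechanism.

- **Source class:** broth, ordinary cells, diverged homologs.
- **New class:** agar, one-receptor cells, identical copies.
- **Overestimate:** colonies, delivery, base pairs.

The grammar probably reads unchanged bases as paired, and here that includes every loop, so this benchmark would undersell it.

Expect unchanged sensitivity and PPV roughly 7–10 points lower, because the added pairs bring no net gain in correct ones. That pattern is known from a single model, and doesn't follow from the analogy. Report both metrics, label the operon comparison as a control, and judge real performance with partners of 55–80% identity.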